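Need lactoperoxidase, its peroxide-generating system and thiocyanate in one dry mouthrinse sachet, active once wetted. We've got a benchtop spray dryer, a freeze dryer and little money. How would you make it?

I'd freeze dry the enzymes and blend the substrates in dry, so glucose oxidase never meets glucose in solution.

1. Dissolve lactoperoxidase and glucose oxidase in 5% trehalose with 10 mM phosphate, pH 6.5, and freeze dry. Choose low-catalase oxidase, since catalase steals the peroxide.
2. For each 15 mL rinse, start with roughly 50 U lactoperoxidase, 15 U oxidase, 100 mg anhydrous glucose, 2 mg potassium thiocyanate and phosphate salts for pH 6.5.
3. Dry the hygroscopic thiocyanate and premix it with mannitol for even dosing.
4. Blend at low humidity and heat seal in foil with desiccant.

Check hypothiocyanite with the TNB assay and residual peroxide with strips, one and five minutes after wetting. Shake well, as the oxidase needs oxygen. If stored sachets lose activity, use two compartments.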